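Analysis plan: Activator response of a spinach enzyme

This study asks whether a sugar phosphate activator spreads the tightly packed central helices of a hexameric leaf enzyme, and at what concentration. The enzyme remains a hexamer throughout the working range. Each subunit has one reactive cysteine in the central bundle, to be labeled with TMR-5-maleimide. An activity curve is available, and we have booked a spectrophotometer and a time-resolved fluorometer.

Stacking between short-tethered rhodamines reflects their freedom to orient as well as their spacing. The H-dimer band at 520 nm could therefore grow as the core spreads and loosens, and reading growth as compaction would reverse our conclusion. Our primary measure will be homo-FRET, the energy transfer between identical dyes that lowers anisotropy when they are near each other.

1. We will label at 0.05 and 0.5 dye per subunit. The distribution C(6,k)p^k(1−p)^(6−k), for k dyes at labeling fraction p, predicts mostly one dye per labeled hexamer in the first preparation and mostly several in the second.

2. At every activator concentration, we will collect A520/A554, mean emission wavelength and polarized intensities for both. Anisotropy is r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH and the excitation polarizer listed first.

3. Spreading will be inferred if heavy-label anisotropy rises toward a nearly flat sparse control. A drifting control would point to direct effects on the dye.

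4. That inference will be withheld unless mean lifetimes agree across preparations and concentrations, because quenching, including transfer to dark dimers, can mimic separation.

5. Anisotropy decays will be fitted to r(t) = a·exp(−t/θfast) + b·exp(−t/θslow), with θslow common to both preparations within each condition. A reduced a + b at heavy labeling will indicate transfer too rapid to resolve.

6. Each readout will receive its own sigmoid fit for comparison with the activity curve. If midpoints differ, anisotropy takes priority. We will report no distances, since those require a model of dimers and mixed labeling.

Increased stacking on opening has little direct evidence, and its proposed mechanism may not apply to this enzyme. We will establish the band's direction using inactive and fully activated protein, and use it only to mark those states.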